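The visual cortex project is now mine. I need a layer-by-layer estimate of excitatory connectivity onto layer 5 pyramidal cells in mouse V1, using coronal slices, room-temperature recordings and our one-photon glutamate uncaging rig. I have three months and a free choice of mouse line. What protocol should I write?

I'll be exciting whole neighborhoods, inhibitors included. When an inhibitor responds faster than its target, some of the target's output can vanish before any downstream instrument sees it.

In somatosensory slices, parvalbumin (PV) interneurons probably do this, firing first and preventing excitatory spikes, so maps fall short by different amounts in each layer. For V1 that's only a suspicion, but I could mistake a strongly inhibited layer for a sparsely connected one.

I'll test it by switching PV cells off around each flash, since GABA-A blockers would provoke epileptiform activity. That means PV-Cre mice, injected with Cre-dependent halorhodopsin virus 2–4 weeks earlier. I'll check grid coverage and use 593 nm light strong enough to stop labeled cells spiking, from 7 ms before the flash to 60 ms after. Mapping each neuron both ways should reveal any hidden input, and I'll estimate connectivity from the silenced maps.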